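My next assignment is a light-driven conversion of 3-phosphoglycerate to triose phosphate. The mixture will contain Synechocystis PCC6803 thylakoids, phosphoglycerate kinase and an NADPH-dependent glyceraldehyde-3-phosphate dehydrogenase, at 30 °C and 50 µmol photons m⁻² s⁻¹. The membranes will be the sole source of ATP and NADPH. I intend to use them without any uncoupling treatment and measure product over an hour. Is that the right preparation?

There is a way to get NADPH faster from these membranes, so I should think about whether it belongs here. Removing F1 with 10 mM EDTA gives about a third more at this light level. The stripped membranes are then limited by missing phycobilisomes, and replacing those roughly doubles the rate. If NADPH were all I needed, I would do both.

My kinase, however, spends one ATP for every NADPH that the dehydrogenase uses, and that ATP has to come from the thylakoids. F1 is the part of ATP synthase that makes it. Stripping would starve the first reaction and leave the second without substrate, and no amount of antenna would repair that. FCCP is out as well, because it collapses the proton gradient that drives ATP synthesis.

The ordinary plan is therefore right, and these are my steps.

1. I will isolate the thylakoids as usual in a buffer containing magnesium, with no EDTA stripping, and hold them cold and dark.
2. I will measure chlorophyll so that every tube receives the same amount of membrane.
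3. I will confirm NADPH formation at 340 nm in a sample without the two carbon-converting enzymes, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺.
4. I will supply ADP, phosphate and magnesium to a matching sample and confirm that it makes more ATP in the light than in the dark.
5. I will assemble the complete mixture with both enzymes and 3-phosphoglycerate, illuminate it, and sample for triose phosphate through the hour alongside a foil-wrapped tube.

In the complete mixture NADPH is consumed as it forms, so product is the reading that counts. F1 stays on, and I will run the conversion with coupled membranes.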